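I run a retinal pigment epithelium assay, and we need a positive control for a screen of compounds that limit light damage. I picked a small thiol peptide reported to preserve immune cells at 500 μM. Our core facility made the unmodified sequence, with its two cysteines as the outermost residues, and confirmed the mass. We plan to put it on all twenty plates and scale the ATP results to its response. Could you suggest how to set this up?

Your intended positive control could be among the most damaging treatments on the plate. Unmodified means that its ends are free, while the published material may have been capped despite being written as a bare sequence. When cysteines occupy the ends, losing the caps can reverse the effect. Assume that 500 μM will injure your cells until you show otherwise. Scaling to those wells would distort the whole screen.

Begin by comparing the facility's report with the paper's synthesis details, and request an N-acetylated, C-amidated batch.

Next, spend one plate on both batches without light exposure, covering about 10 to 600 μM with the screen's medium, density and timing. The warning rests on limited evidence, and this plate checks it in your cells. Discard doses for which 100 × (treated − blank)/(untreated − blank) falls below roughly 90%.

Finally, add freshly reduced, capped peptide as illumination begins, with equal reductant in the controls. Adopt it only if it preserves both ATP and membrane integrity, because protection of immune cells may not carry over to light damage.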